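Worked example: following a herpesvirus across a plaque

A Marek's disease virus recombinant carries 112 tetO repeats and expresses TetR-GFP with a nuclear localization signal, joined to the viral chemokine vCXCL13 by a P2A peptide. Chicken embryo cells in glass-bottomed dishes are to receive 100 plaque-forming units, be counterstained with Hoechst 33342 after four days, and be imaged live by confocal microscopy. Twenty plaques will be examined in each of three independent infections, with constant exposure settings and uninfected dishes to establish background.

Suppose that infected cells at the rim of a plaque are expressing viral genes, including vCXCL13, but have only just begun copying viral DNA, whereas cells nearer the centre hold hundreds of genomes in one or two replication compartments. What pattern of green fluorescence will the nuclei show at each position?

Nuclei at the rim will show a fairly even green glow, with at most a few small dots. Nuclei nearer the centre will show one or two large, bright patches against a dimmer background.

The pattern depends on how much repressor there is relative to its binding sites. P2A separates TetR-GFP from vCXCL13 during translation, so the chemokine is secreted while the repressor enters the nucleus. A rim cell has only a few genomes, offering hundreds of operators to a much larger pool of repressor. Most of the protein stays free, and its glow can hide individual genomes. In a central cell, hundreds of genomes with 112 operators each provide tens of thousands of sites, which concentrate the fluorescence in the replication compartments. These will typically occupy regions of weak Hoechst staining, because host chromatin is pushed aside.

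Could the patches simply be clumps of TetR-GFP? The uninfected dishes cannot tell us, since they make none. However, TetR-GFP is normally a soluble dimer that spreads through the nucleoplasm when it has no operators to bind. To mislead us, it would have to form just one or two compartment-sized masses, and do so in the very nuclei where abundant binding sites already account for them. That is too unlikely to alter the prediction. The change from diffuse to concentrated fluorescence across the plaque reflects the accumulation of viral DNA.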